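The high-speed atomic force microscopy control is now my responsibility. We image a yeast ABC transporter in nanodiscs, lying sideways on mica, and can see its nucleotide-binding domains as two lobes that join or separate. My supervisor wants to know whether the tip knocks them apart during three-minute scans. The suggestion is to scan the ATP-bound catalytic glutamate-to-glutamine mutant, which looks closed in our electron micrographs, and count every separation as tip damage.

I need the control's own closed lifetime before I blame the tip. Micrographs show how many molecules are closed, and this mutant might still open spontaneously as often as wild type. I will also try wild type with 1 mM orthovanadate, although that leaves some transporters largely open. With Mg-ATP and substrate present, I will measure closed fractions and dwell times for both against untrapped wild type, reducing the force until the dwells stop changing. A usable trap must clearly outlast untrapped protein, and keeping even half closed through a scan takes a lifetime of about 260 seconds.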